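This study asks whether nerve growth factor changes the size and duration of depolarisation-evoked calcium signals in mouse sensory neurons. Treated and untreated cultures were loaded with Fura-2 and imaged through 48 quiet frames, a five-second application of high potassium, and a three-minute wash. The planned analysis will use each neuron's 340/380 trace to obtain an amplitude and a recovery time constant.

Fura-2 fluorescence can decay at different rates under 340 and 380 nm excitation, so the ratio may drift while calcium holds steady. Subtracting a fixed baseline would count that drift as part of recovery.

Accordingly, each field's mean ratio before potassium will be modelled as D(t) = a·exp(−bt), with b of either sign. Late wash frames will be excluded because neurons often retain extra calcium. Individual traces will be divided by the extrapolated D(t)/D(0), and only afterwards will baselines, amplitudes and time constants be estimated.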